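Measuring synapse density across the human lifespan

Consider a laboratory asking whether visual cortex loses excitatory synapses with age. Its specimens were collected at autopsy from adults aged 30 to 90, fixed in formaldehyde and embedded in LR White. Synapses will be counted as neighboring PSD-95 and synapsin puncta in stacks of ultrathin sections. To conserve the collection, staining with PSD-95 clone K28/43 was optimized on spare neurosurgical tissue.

The pilot tissue and the study tissue have different histories. K28/43 stains surgical cortex well, yet its specific labeling can virtually disappear in autopsy cortex prepared identically. Matching the species and protocol therefore does not validate it.

The remedy is to rescreen clones from the same immunization on the collection itself. K28/77 is the first choice, with K28/74 and K28/37 as alternatives. Titrate them on serial 70 nm sections from several donors, young and old, together with synapsin and an independent PSD-95 antibody. Genuine puncta typically occupy two or more sections, abut presynaptic labeling, and avoid nuclei and inhibitory synapses. Exclude lipofuscin, which accumulates with age.

Using the reference marker to define synapses, rank clones by both detected synapses per unit volume and detected synapses as a fraction of all candidate puncta. Apply one clone at every age, and verify any decline with another.

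These recommendations have only limited, qualitative support. Successful staining does not establish that autopsy counts equal those obtainable from surgical tissue.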